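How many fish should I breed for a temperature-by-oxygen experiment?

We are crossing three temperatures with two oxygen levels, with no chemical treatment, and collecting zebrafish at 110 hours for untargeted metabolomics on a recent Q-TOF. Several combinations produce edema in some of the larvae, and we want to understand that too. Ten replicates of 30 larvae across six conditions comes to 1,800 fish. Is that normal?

You may need only 60, plus spares for losses, a pilot and a pooled quality control. Make each replicate one larva, record its morphology, freeze-dry it and extract in 500 µL of 80% isopropanol. On a sensitive instrument, a larva this age can provide as many filtered features as ten, whereas tubes of 30 would mix edematous and unaffected fish beyond recovery. Not every lab finds equal coverage, so try one, two and ten per tube beforehand. Combine animals only if singles clearly miss features or metabolites you need.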